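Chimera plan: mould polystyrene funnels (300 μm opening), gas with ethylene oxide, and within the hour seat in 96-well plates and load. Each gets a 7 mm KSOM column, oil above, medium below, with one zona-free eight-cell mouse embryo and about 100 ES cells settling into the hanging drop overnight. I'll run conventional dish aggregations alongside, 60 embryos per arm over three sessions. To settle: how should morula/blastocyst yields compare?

Your dish method relies on something easy to overlook: the plastic releases essentially nothing into the medium. Commercial embryo dishes are usually irradiated and have had a long time on the shelf. Your funnels are also polystyrene, but they will be less than an hour out of ethylene oxide. The gas dissolves into the polymer and escapes over days to weeks, so chamber purges or a quick rinse won't clear it.

Ethylene oxide is a water-soluble alkylating agent and can also form toxic 2-chloroethanol in chloride-containing medium. Here a few microlitres to tens of microlitres of KSOM sit overnight against a large area of freshly gassed plastic. As a rough illustration, 10 mg of adjacent plastic retaining 100 ppm holds 1 µg, and a tenth of that entering 10 µL gives about 0.2 mM. That is a serious exposure for cleavage-stage embryos, and you can't rely on the oil to remove it.

I also considered whether 100 ES cells is too many, since the funnel delivers them all to the embryo, compared with the usual clump of about 8 to 15. That could alter ES contribution and later development, but is unlikely to prevent overnight compaction.

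I expect the funnels as planned to yield far fewer morulae and blastocysts, possibly almost none, with embryos arresting or degenerating while most dish aggregates develop normally. That would say little about the funnel design. Use gamma irradiation, or aerate thoroughly, allowing days with warmth and ventilation or weeks at room temperature, then rinse. Before committing 60 embryos per arm, confirm that spare embryos reach blastocyst in the treated funnels. With residues gone, yields could well match the dishes.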